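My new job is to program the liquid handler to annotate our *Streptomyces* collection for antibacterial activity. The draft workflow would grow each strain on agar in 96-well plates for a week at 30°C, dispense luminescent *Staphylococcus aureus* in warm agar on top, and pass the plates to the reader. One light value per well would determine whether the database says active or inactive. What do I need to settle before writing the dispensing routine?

The overlay worries me most. Potent producers can leave a lit rim that my script would label inactive. Whether or not slow diffusion explains that, this reporter makes distinctly fewer errors in broth.

I'll check both formats on known producing and nonproducing strains, since *Streptomyces* is new to our setup. Provided broth separates them, the robot will dispense 100 µL at 5 × 10^5 CFU/mL in triplicate and read at 24 and 48 hours. I'll flag wells no brighter than the blank mean plus four standard deviations, and write "active" only after independent confirmation.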